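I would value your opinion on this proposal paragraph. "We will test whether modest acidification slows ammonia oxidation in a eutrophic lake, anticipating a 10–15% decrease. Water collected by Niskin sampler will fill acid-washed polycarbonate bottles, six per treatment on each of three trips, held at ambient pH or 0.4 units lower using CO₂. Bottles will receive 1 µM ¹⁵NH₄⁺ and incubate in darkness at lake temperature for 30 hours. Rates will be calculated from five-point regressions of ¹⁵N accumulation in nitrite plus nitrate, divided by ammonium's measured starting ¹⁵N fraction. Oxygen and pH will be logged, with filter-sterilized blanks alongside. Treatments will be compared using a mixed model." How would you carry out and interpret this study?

A 10–15% effect is small enough that side effects of the incubation deserve attention. Adding CO₂ lowers pH but also supplies carbon to nitrifiers, which could offset some inhibition. That is part of real CO₂-driven acidification, so it defines your result without invalidating it. Acid-washed, rinsed polycarbonate should be benign, and any inhibition from sampler fittings would be shared by both treatments. Your logs will expose oxygen depletion or pH drift, while the filtered blanks cover abiotic conversion.

The tracer is also a substrate. If ambient ammonium is low, adding 1 µM may stimulate oxidation, making the rates higher than those in the lake. Both arms receive the same addition, though, so the comparison remains meaningful at that concentration.

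The more serious problem is assuming that the ammonium keeps its starting ¹⁵N fraction. In eutrophic water, microbes and grazers continually release unlabelled ammonium, and darkness does not stop them. Over 30 hours, this could dilute the label substantially. As a rough illustration, regeneration of 1 µM into a 2 µM pool would lower average enrichment by about a fifth. Equal dilution in both arms would largely cancel in their ratio, but CO₂ may also change regeneration and uptake. A difference in dilution could then mimic or conceal your expected effect. Five-point regressions can look convincingly straight despite this, and sterile blanks cannot reveal it.

I would run the study with one change: measure ammonium concentration and its ¹⁵N fraction at every time point in both treatments, and calculate rates by regressing product ¹⁵N against the time-integrated enrichment. I am fairly confident that some dilution will occur, but unsure whether it will differ between treatments. A decrease that survives correction would support short-term slowing of ammonia oxidation under added CO₂, whereas one that disappears would point to altered ammonium recycling.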